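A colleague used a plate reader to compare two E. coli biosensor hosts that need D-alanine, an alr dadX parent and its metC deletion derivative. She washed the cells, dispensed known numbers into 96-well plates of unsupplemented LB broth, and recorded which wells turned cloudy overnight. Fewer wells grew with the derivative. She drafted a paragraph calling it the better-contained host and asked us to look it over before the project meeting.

Scoring growth in LB is the customary test, but it detects only escapees that survive in LB. A mutant making barely enough D-alanine probably bursts, leaving a clear well. On agar, osmotic protection can reveal around ten times more escapees and erase the apparent advantage of deleting metC. That figure rests on few strains and may not transfer to broth, so she needs her own measurement.

1. Make protective broth. Autoclave 75 g/L brain-heart infusion separately from 200 g/L sucrose with 10 mM magnesium sulfate, then combine equal volumes. For plates, include 20 g/L agar in the infusion.

2. Split washed, independent cultures of each host between this broth and LB, using several inoculum sizes. This pairing is the change that matters most. Count viable cells on the matching agars with 200 µg/mL D-alanine.

3. Incubate at 37°C until no new wells turn cloudy, since an overnight run misses slow growers.

4. Confirm positive wells on the matching unsupplemented agar. Moving everything to LB could kill real escapees.

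5. Estimate frequency as −ln(P)/N, where P is the fraction of wells without confirmed growth and N is viable cells per well. If none grow, the 95% upper bound is three divided by all cells inoculated. Use enough cells to bring that below the target.

6. Give frequencies and the parent-to-derivative ratio, with confidence intervals, for each broth. Judge each host by its higher frequency. The broths also differ in nutrients, so a gap does not prove bursting.

She should repeat this after any further deletion or change of background, and test persistence where the sensor will operate. Methionine in rich broth represses metC, so the deletion could help in use even if it shows no benefit here. For now, her paragraph must say that the improvement was seen only in LB and may shrink or vanish under osmoprotection.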